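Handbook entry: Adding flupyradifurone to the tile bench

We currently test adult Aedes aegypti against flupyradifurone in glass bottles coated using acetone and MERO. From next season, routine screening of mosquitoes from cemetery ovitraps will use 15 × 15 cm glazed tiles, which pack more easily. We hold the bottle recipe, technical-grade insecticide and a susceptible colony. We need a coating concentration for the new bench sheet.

1. Recalibrate instead of scaling the bottle dose by area. Scaling suits insecticides in plain acetone, but those needing MERO can be 10 to 200 times weaker on tiles, making susceptible mosquitoes appear resistant.
2. Choose the MERO level first, because it can shift the whole curve. Try 2000 ppm and check survival on MERO-only tiles, since this starting point rests on limited evidence from another species.
3. Test the susceptible colony at fivefold steps from 500 to about 0.006 mg/m², because a narrow series could miss the response. With 1.125 ml per tile, divide each dose by 50 to get mg/ml.
4. Dry for one hour, expose for 30 minutes and score at 24 hours, so that runs are comparable.
5. Fill in the transition and confirm nearly complete kill on separately coated batches, because performance varies.
6. Adopt twice the LC99.9 (the dose killing 99.9%) provisionally. It applies only at that MERO level, volume and timing.
7. Include susceptible controls and standard bottles with field samples. Surviving controls point to assay failure, and formal reports need the bottles because tile doses are unvalidated.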